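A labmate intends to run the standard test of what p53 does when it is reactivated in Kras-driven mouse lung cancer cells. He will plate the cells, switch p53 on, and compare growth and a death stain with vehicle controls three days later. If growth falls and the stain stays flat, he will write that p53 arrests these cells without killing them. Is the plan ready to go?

The growth measurement is sound, but the conclusion about killing needs a parallel Matrigel culture. Cells from this model can give exactly that result on plastic and still show apoptosis in the gel at 72 hours. The matrix might make death possible, or it might just keep dying cells from being rinsed away.

He should embed the same lines in a 3:2 mix of Matrigel and DMEM/F12 and treat both formats together, including cells without the p53 switch to rule out inducer toxicity. At 72 hours he should compare calcein AM and ethidium homodimer staining with vehicle in each format, then confirm apoptosis with cleaved caspase-3.

The difference does not turn up in every lab, so he should check it in his own hands. That means scoring caspase against vehicle on days one, two and three in gels, washed monolayers, and monolayers with all floating cells saved. If everything stays flat, he should verify p21 induction and the stain itself.

He can return to washed plates if they match the gels' rise, or count floaters routinely if those close the gap. If a gap remains, he should keep both formats.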